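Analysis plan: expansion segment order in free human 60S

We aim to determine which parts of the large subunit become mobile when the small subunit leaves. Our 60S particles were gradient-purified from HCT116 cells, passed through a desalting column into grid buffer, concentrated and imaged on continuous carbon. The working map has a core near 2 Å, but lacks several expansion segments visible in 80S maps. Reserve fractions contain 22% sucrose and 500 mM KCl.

No region will be described as released by subunit separation until we have repeated the preparation with sucrose retained. Desalting improves contrast, but free subunits can lose peripheral order without sucrose. Neither a carbon film nor a sharp core excludes such damage.

1. We will mix one volume of reserve fractions with five of diluent, calculated for each solute as (6 × target − pool)/5. Reaching 12% sucrose and 100 mM KCl requires 10% sucrose and 20 mM KCl, made up in 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. The mixture will be ultrafiltered to about 2 µM without further exchange, and spare aliquots will be snap-frozen.
3. Just before plunging, stock will be diluted tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT, giving 200 nM particles and 1.2% sucrose.
4. Glow-discharged thin carbon will receive 4 µL at 4 °C for 40 seconds before blotting and plunging.
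5. Nearby sucrose levels will be screened for aggregation and contrast at a fixed particle concentration. If time allows, tomograms will assess ice thickness, particle depth and crowding at hole edges.
6. We will examine whether the weak segments and stalks lie on one face, as contact with an interface might cause.
7. Old and new maps will be calculated from equal particle counts and filtered to 6 Å, with the periphery assessed separately from the core.

Regions that reappear will be treated as probable preparation artefacts. Those that stay weak will remain candidates for real motion, some of which is expected in the L1 stalk and expansion segments. Because the approach rests on few preparations, we will not assume that 1.2% is optimal, claim a mechanism or credit any resolution gain to sucrose alone.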